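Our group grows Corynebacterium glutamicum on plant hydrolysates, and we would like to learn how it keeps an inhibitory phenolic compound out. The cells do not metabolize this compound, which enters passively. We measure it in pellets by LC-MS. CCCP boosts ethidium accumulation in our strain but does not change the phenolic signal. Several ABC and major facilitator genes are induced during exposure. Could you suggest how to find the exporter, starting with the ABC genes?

Give the proton-driven major facilitators equal priority. An ethidium response does not show that CCCP stopped export of your phenolic. That warning rests on limited mycobacterial evidence, so check directly.

Deplete candidates from both families and fix half of each culture. Verify that fixation eliminates ethidium's CCCP response but preserves a known wall defect's effect. Calculate knockdown-to-control phenolic ratios within each half. A rise only in living cells suggests export, while a rise in both suggests envelope damage. Finally, complement with matched amounts of active and inactive transporter. Only the active version should lower accumulation.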